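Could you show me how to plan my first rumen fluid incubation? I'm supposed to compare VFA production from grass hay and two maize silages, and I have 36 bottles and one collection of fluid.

Run the three feeds and a feed-free blank in triplicate, stopping separate bottles at 6, 24 and 48 hours, which uses all 36.

1. Dry the feeds at 55 °C, grind to 1 mm and weigh 0.5 g into 120 mL bottles.
2. Prewarm McDougall's buffer to 39 °C under CO2.
3. Carry the fluid in a warm flask, strain it and mix with two parts buffer within an hour.
4. Dispense 50 mL per bottle under CO2 in random order, seal and incubate at 39 °C, venting regularly.
5. At each stop, chill, record pH and freeze 1 mL of supernatant with 0.2 mL of 25% metaphosphoric acid.

Also sample each feed in spare mixture at time zero, because silage already contains acids. Subtract starting VFA and the blank's increase, and report per gram of dry matter. One collection gives only technical replicates, so treat the ranking as preliminary.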